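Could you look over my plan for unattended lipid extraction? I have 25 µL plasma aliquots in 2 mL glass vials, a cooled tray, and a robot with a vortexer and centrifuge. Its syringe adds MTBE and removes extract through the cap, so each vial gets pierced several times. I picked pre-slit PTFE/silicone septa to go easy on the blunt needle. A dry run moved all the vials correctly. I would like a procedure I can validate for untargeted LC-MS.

Your robot is suitable, but change the septa before adding solvent.

**Replace the closure.** Buy single-layer PTFE discs. With laminated septa, the needle breaks up the protective film and vortexed MTBE draws polysiloxanes out of the silicone. Your pre-slit version probably does the same, as its silicone is already exposed. The contaminants can dampen lipid signals and divert MS/MS scans. Going from silicone-backed septa to bare PTFE should remove about 99% of that signal, far more than switching to red rubber would.

**Replace the needle at the same time.** Ask for point style 5, a cone with a side port. Your blunt tip will occasionally punch out bits of disc, and a cone with an end opening only makes blockages rarer.

**Manage the open hole.** Pierced PTFE stays open, which is acceptable for prompt processing. Set the tray to about 4°C, add labeled internal standards at the start, and do not treat these vials as storage containers.

**Program two passes.** Make each aliquot up to 800 µL in 50% methanol. Dispense 750 µL of MTBE, vortex, spin, and transfer about 520 µL of the upper layer. Dispense another 600 µL, vortex, spin, and transfer about 860 µL. Omitting this pass sacrifices phospholipids and lysophospholipids. Fill the reservoir with pure MTBE, since a methanol and water premix can split into layers. Tune both transfers so that roughly 100 µL of organic phase finally remains.

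**Challenge the setup.** Experience with these closures is limited to one platform, so process blanks under both cap types with every piercing and mixing step included. Overlay the signals separated by 74.019 Da. Examine the vials for particles and leakage, and record their mass before and after the longest queue time.

**Validate.** Establish linearity, precision, carryover, and recovery by class, expecting triglycerides and cholesterol esters to recover least well. Judge identification counts separately from background.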